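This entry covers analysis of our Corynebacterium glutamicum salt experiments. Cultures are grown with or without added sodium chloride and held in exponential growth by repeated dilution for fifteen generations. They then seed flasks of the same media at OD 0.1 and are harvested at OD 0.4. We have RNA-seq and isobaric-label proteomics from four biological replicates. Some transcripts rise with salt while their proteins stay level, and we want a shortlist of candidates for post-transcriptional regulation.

1. Confirm the history of the inoculum. A harvest two doublings from a stationary overnight can mislead, because the untreated overnight may induce the treatment's target genes, even more strongly than the treated one, and pass those proteins on. Matched media and an absence of stationary-phase markers would not exclude that. Here, however, both arms grew exponentially for fifteen generations before seeding. Any stationary-phase protein was diluted more than thirty-thousandfold, and the inherited quarter of the biomass was made under the test conditions. Proceed with the ordinary comparison.

2. Filter and normalize each dataset. Keep genes with adequate read counts and proteins quantified by at least two unique peptides, because a poorly measured protein can look unchanged.

3. Calculate salt-to-control log ratios, with confidence intervals, for RNA and protein. Use the biological replicates and control the false discovery rate, since thousands of genes are being tested.

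4. Standardize the RNA and protein log ratios separately by subtracting each set's mean and dividing by its standard deviation. Isobaric labeling compresses ratios, so a raw comparison would make many proteins seem to respond weakly.

5. Rank the significantly induced transcripts by standardized RNA change minus standardized protein change. Retain those whose protein interval is narrow enough to exclude the rise expected from the overall trend. A nonsignificant protein result alone may only reflect noise.

6. Inspect the peptides behind each remaining candidate. Interference from co-isolated peptides can flatten an individual ratio even after the overall scaling is corrected.

7. Report the survivors as candidates for post-transcriptional regulation, and state the preculture history so that readers can see why this reading is justified. Follow up with ribosome profiling or protein half-life measurements, because abundance data cannot distinguish reduced translation from faster degradation.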